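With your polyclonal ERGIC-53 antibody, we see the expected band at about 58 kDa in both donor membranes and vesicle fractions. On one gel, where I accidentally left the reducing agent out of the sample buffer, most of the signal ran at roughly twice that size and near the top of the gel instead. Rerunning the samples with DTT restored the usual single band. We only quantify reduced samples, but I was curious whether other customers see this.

Yes, that is the expected pattern for anyone running ERGIC-53 without reducing agent, and it is well documented. The protein naturally forms disulfide-linked homodimers and homohexamers through cysteines in its luminal stalk, close to the membrane. SDS and heat leave those bonds intact, so the band at twice the usual size is the dimer, and the signal near the top is most likely the hexamer, at roughly 350 kDa. Their collapse into a single 58 kDa band with DTT is just what should happen, and supports the antibody recognizing the right protein.

Nothing is wrong with your samples or the antibody, and your reduced measurements stand. Quantifying the reduced band is the right approach, since it gathers all the forms into one species that transfers evenly. Just leave the unreduced gel out of your analysis, because large oligomers transfer less efficiently and would be underestimated.

A few details will help keep the routine blots consistent:

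- Use 50 to 100 mM DTT in the final sample buffer, added fresh or from frozen aliquots, and heat donor membranes and vesicle fractions identically. Ten minutes at 70°C is usually enough.

- If a faint dimer band ever appears in a reduced sample, suspect aged DTT first. Add fresh reductant and reheat before rerunning, as any remaining dimer takes signal away from the band you measure.

- Keep the donor and vesicle signals within the linear range of detection. A short dilution series of donor membranes on the same gel lets you check this and express packaging as a percentage of input.

Should you ever want to look at the oligomers deliberately, treat the membranes with about 20 mM N-ethylmaleimide before solubilizing them, which prevents disulfides from forming or rearranging during preparation. A 3 to 8% Tris-acetate gel with a longer wet transfer will show the hexamer better. Leave an empty lane or two between reduced and unreduced samples, because reductant can diffuse sideways during the run.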